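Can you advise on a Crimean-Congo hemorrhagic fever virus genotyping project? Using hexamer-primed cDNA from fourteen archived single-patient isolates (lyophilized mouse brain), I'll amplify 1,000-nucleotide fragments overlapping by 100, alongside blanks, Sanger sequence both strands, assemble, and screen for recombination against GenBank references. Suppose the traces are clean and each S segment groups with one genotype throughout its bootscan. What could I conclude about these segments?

You could conclude that each of the fourteen S segments belongs to the genotype it groups with, and that none shows detectable recombination between genotypes across the region sequenced. The isolates need not all share a genotype, but each has a consistent ancestry along its length at this resolution.

With tiled amplicons, the natural question is whether a stock held two viruses, so that different primer pairs picked up different genomes and the assembly joined them artificially. That would matter if you had found a genotype switch, especially one near an amplicon junction. You have no switch to explain. For the same artefact to conceal a real recombinant, the amplicons covering its foreign region would have to come from a second virus that happened to match the rest, without leaving mixed peaks or disagreements in the overlaps. That is a remote possibility for single-patient isolates with clean traces on both strands, and it gives you no reason to clone or deep-sequence these stocks before reporting.

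The bootscan supports the conclusion because it rebuilds the phylogeny in successive windows. A segment that had acquired a substantial stretch from another represented genotype would change its affiliation across that stretch. Consistent grouping is what you expect when no such exchange has occurred. As with any bootscan, very short tracts and exchanges between nearly identical strains fall below its resolution, and the finding applies to S, since M and L can reassort independently.

You can therefore analyse each assembled S sequence as a single unit. Build a maximum-likelihood tree with representatives of the recognised genotypes, and report the assignments with their bootstrap support, reference accessions, and bootscan window and step sizes. Suitable wording would be: "All fourteen S segments were assigned to established genotypes, with no evidence of intergenotypic recombination."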